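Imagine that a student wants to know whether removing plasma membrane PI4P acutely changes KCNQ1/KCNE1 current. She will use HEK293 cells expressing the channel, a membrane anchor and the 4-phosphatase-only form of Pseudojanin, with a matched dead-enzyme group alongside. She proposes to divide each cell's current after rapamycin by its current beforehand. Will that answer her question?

Question 1. When does a ratio like this give an incomplete picture?

It does so when the constructs reduce current before recruitment. Full Pseudojanin with its anchor removes nearly all KCNQ1/KCNE1 current in HEK293 and CHO cells without rapamycin. In HEK293 cells, the 5-phosphatase-only form with anchor removes about half. The ratio then reflects just the portion that escaped.

Question 2. Which detail settles her case?

Her enzyme has only 4-phosphatase activity. The early loss requires the 5-phosphatase, and her version leaves the current intact. Whatever the mechanism downstream of that activity, her pre-rapamycin reading is a valid reference. Labs do not all obtain the same results with these tools, so she can confirm this from her planned recordings by comparing starting current per unit capacitance in the two groups, small currents included.

Question 3. How should she analyse the experiment?

She should keep her proposal, calculating after/before for every cell and comparing the ratios with dead-enzyme cells over the same interval to allow for rundown.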